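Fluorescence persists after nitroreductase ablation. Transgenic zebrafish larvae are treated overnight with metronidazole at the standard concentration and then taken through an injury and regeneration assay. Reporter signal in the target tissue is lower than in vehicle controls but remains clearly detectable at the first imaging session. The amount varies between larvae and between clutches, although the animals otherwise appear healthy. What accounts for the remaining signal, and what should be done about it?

The remaining signal is most likely fluorescent protein in dying cells and debris, often mixed with some surviving cells. Reporters such as mCherry outlast the cells that made them, so intensity soon after an overnight treatment underestimates killing.

To separate the causes, take confocal stacks of the same unwounded larvae at washout and 24 and 48 hours later, counting intact cells.

- Debris appears as rounded fragments or bright puncta that fade or move inside macrophages. Allow about 24 hours for clearance before injury, and exclude puncta from counts.
- Survivors keep their normal shape and an intact nucleus. Extend treatment to 24 hours, or up to 48 if tolerated, using fresh 10 mM metronidazole in 0.2% DMSO, fully dissolved, protected from light and replaced daily.
- Uneven nitroreductase expression would explain much of the variation, particularly with Gal4/UAS lines, which are prone to silencing. Sort for similarly bright larvae before treatment, breed from strong expressers, and split each clutch across all groups. Silenced cells escape both labelling and killing, so check with an independent marker.
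- Repopulation shows as intact cells falling in number and then returning after washout. Injure sooner, or continue treatment during regeneration if the controls tolerate it.

If the timing is too tight for repeated imaging, fix a few larvae near the end of treatment and stain for TUNEL or cleaved caspase-3 alongside a marker of the target cells. This shows whether the fluorescent cells are dying.

Should many intact cells persist, try ronidazole, starting around 2 mM with a small toxicity pilot, or move to an NTR 2.0 line, which needs far less prodrug. Raising metronidazole much above 10 mM tends to add general toxicity.

In the regeneration assay, include drug-treated siblings lacking nitroreductase, and record each larva's surviving cell count before injury. You can then relate repair to the degree of depletion, which matters because a few survivors may be enough to regenerate the tissue. If you are ablating muscle precursors, fibres at the wound can turn red within hours and then fade, probably by taking up mCherry released from dying cells. Identify these by comparing pre-injury and later images, and don't count them as evidence of survival or regeneration.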